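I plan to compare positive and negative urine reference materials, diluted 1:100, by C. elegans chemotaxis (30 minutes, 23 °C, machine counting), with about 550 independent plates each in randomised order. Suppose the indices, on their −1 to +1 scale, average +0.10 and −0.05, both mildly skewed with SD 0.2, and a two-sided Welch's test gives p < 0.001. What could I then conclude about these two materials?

A chemotaxis index summarises how the worms on one plate divide between the sample and control sides, with positive values indicating attraction and negative values avoidance. The plate is the unit of replication. Randomising the order spreads drift in worm condition or room conditions across both materials, and machine counting applies the same scoring to each.

Welch's test assumes normality, so the skew deserves a moment's thought. What matters, though, is the sampling distribution of the difference between the means. Skew can distort this when samples are small or a few extreme values dominate. Here each mean comes from about 550 plates, the index is bounded, and the skew is mild, so that distribution will be very close to normal. The test is reliable as planned, with no need for a transformation.

The difference between the means is 0.10 − (−0.05) = 0.15. Its standard error is 0.2 × √(2/550), or about 0.012, giving t of roughly 12 and a 95% confidence interval of about 0.13 to 0.17. This is far beyond the roughly 3.3 standard errors needed for p < 0.001. Each mean has a standard error of about 0.009, so both are also clearly different from zero.

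You could therefore conclude that, at 1:100 dilution under these assay conditions, the two reference materials produce different average chemotaxis responses. The positive material is mildly attractive, and the negative material is slightly repellent. The difference is about 0.75 of the plate-to-plate standard deviation, so individual plates will overlap considerably even though the means are firmly separated. A suitable report would read: "The positive reference material gave a higher mean chemotaxis index than the negative material (difference 0.15, 95% CI approximately 0.13 to 0.17; Welch's test, p < 0.001)."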